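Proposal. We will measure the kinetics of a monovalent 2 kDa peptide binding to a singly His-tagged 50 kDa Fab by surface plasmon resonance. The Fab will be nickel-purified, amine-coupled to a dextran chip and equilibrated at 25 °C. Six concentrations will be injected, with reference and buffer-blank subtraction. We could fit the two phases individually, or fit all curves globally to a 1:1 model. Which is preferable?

Review. A heavy protein layer reporting a light partner under flow made me check what holds it down. Loosely held material can leave during a measurement, and its departure is read as part of the response. When a Fab is captured through one His tag, antigen binding appears to release some of it. Blanks cannot reproduce that loss, and the resulting curves sag and mislead a global fit.

That requires a link that can let go. Your tag serves only for purification, and amine coupling joins the Fab to the dextran through covalent bonds, which peptide binding will not break.

Take the second option. Individual fits would add parameters and give up the constraint that all curves share the same rates. Double-reference as proposed, fit the complete curves globally, and report ka, kd and KD.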